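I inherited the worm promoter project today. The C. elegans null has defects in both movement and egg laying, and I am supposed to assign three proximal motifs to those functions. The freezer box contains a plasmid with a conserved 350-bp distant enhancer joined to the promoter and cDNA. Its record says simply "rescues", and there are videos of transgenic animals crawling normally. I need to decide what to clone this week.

I should first build a version with several kilobases of the enhancer's native surroundings. Normal crawling tells me little about egg laying, and if the 350-bp piece barely supports that, a minor motif could look essential. I cannot assume the right length at this locus, so I will compare both across independent lines, scoring the fraction rescued for each behaviour. My three mutations go into whichever comes closest to wild type for both. If one abolishes both behaviours, I will retest it with longer flanks before believing that both require it.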